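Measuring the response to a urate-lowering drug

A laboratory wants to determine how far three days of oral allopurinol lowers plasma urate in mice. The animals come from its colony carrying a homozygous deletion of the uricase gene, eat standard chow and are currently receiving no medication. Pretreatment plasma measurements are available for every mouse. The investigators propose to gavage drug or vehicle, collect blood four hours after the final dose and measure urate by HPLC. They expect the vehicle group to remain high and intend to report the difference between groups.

The proposed comparison is appropriate. Doubt about whether a model has elevated urate arises when the elevation depends on inhibiting uricase, particularly if an oral response has been extrapolated from injections. Chow-fed ICR mice given oxonic acid by mouth at 1.5 g/kg twice daily for one to three days can have near-normal urate four hours later, reaching only about 120 µM when inosine is added. By contrast, seven daily oral doses of the inhibitor alone at 250 mg/kg can raise urate in Kunming mice, along with renal injury. Outcomes are inconsistent between laboratories, and anyone using those models should pilot both regimen and sampling time.

These animals, however, make no uricase. Their urate elevation does not depend on an inhibitor's absorption, potency or persistence, so they need neither an induction pilot nor a precursor. The work proceeds in the ordinary way.

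1. Choose the smallest reduction worth detecting, and calculate group size using the variability of the pretreatment measurements.
2. Randomize mice to drug or vehicle, balancing sex and starting urate. Maintain the colony's usual kidney monitoring, because uricase-deficient mice are prone to renal disease.
3. Dose both groups on the same schedule, and keep the interval before blood collection constant.
4. Dilute the plasma immediately in ice-cold 5% perchloric acid, and analyze coded samples within a day.
5. Prepare standards from a fresh stock of about 0.5 mg/mL, converting units with 1 µg/mL = 5.95 µM. Cover the pretreatment values and the lower concentrations expected after treatment, diluting any sample that exceeds the curve.
6. Regress final urate on treatment group and pretreatment urate. Report the treatment coefficient with its 95% confidence interval.

That coefficient estimates the drug's effect on plasma urate at the chosen sampling time, and the vehicle group shows directly whether untreated levels stayed high.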